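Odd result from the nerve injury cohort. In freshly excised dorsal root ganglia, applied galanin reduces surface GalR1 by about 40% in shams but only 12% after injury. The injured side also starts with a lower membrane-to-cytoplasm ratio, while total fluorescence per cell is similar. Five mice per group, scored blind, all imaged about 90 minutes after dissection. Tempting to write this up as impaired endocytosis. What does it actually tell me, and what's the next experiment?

It shows that applied galanin causes less net surface loss after injury, which doesn't yet establish impaired endocytosis. A lower starting ratio with similar total signal suggests that receptor is already inside. Galanin rises strongly in injured sensory neurons, so my bet is prior internalization by endogenous peptide, either in vivo or during those 90 minutes.

1. Start by comparing perfusion-fixed ganglia with ganglia held for 90 minutes with or without a reversible galanin antagonist, in both groups. M40 at around 1 µM is a reasonable start, but check it in shams because these peptides can be partial agonists. A low ratio after perfusion places the shift in vivo, while a later fall prevented by antagonist implicates release in the dish.
2. Next, allow recycling under antagonist, keeping it on until imaging to protect surface receptors. Take a drug-free baseline and challenge with a high dose of galanin. This may overcome carryover, but check in shams and wash longer if pretreatment slows their response. Recovery of both baseline and response would argue that endocytosis is intact. Failure to regain surface receptor suggests altered delivery or recycling, or redistribution that the antagonist can't reverse.
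3. If the baseline recovers but the response doesn't, wash thoroughly, since residual antagonist can distort kinetics, and measure acid-resistant fluorescent galanin uptake over 2 to 15 minutes, normalized to initial surface binding. Slower uptake would support impaired endocytosis, though GalR2 also contributes.

Compare absolute surface signals in size-matched neurons, since both groups may be reaching the same floor. If you detect GalR1 by antibody, validate it on knockout tissue. For now, write "reduced basal surface localization and a smaller agonist-induced redistribution."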